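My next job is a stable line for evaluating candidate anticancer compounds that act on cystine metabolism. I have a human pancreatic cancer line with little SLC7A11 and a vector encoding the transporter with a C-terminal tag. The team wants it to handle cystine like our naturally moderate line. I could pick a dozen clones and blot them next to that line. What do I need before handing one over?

The compounds will be acting on cells with a particular cystine supply, so supply is what I have to reproduce. Would the blot tell me that? For ranking unmodified lines, roughly. But a low-expressing human cancer line carrying C-terminally tagged SLC7A11 can need more protein than a naturally moderate one to bring in the same cystine. By matching bands I could hand over an underactive clone and bin the useful one.

So I'll keep a spread of expression levels, deliberately including bands above the reference. I'll seed those clones, the parent and the reference in 12-well plates and assay them unstressed, in medium with 5 µM cystine and 0.04 µCi of [14C]cystine. Erastin wells will check specificity. For each line I'll calculate counts per microgram of protein, then fold over parent.

Could I save work by aiming for some fixed excess on the blot? No, the amount of extra protein needed isn't established.

The team gets the clone that transports like the reference, with its fold uptake written on the vial, whatever its band looks like.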